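"Never reaches 50% inhibition" is easily misread as "inactive". An HIV antibody can inhibit many strains reproducibly yet plateau short of halfway. The standard cutoff credits only the strongly inhibited strains, making its reach look narrow. A 20% cutoff, validated with control antibodies, reveals the others.

More generally, whatever passes a filter resembles that filter, and can misrepresent the full set.

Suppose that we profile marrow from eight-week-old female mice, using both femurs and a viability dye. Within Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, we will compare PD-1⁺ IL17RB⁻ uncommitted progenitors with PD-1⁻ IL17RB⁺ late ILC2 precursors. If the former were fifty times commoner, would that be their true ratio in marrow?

Two groups must clear one bar, which was set for only one of them. The losses will then be unequal.

| Part | Antibody assay | Marrow profile |
|---|---|---|
| Rule | 50% inhibition | α4β7 positivity |
| Admitted | Strongly inhibited strains | Uncommitted progenitors |
| Missed | Partly inhibited strains | Most late precursors |
| Error | Breadth understated | Ratio inflated |

The fiftyfold figure would exaggerate the precursors' rarity. The fraction lost isn't precisely known, so no correction factor can rescue it.

**What to know:** α4β7 goes down as IL17RB comes on. IL18Rα remains throughout commitment and disappears only after ST2 is gained.

**What to do:** The antibody cutoff is lowered, but this gate should go entirely. Select Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ cells at all α4β7 levels. Set quadrants with fluorescence-minus-one controls, count PD-1⁻ IL17RB⁺ late precursors, and recalculate the ratio.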